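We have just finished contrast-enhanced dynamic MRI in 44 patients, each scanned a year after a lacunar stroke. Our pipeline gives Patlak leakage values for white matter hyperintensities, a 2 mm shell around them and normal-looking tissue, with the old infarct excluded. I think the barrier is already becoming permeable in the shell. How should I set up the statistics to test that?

Go back to the pipeline for its other output, the plasma fraction vp. Your leakage value, PS, is a product of permeability and wall area, and the shell could differ in either.

Look first at both quantities in all three tissues. Some labs find shell PS and vp above normal and others below, and lesion vp is disputed too, so assume no direction. A scatterplot of PS on vp should show overlapping, roughly linear and parallel trends before you trust an adjustment.

Your central analysis is a pair of models: `mmrm(PS ~ tissue + vp + us(tissue | patient), data = d)` and its counterpart omitting vp. From each, give the shell and lesion contrasts against normal tissue with confidence intervals. Include the vp summaries and coefficient.

Decide now how you will read them. A raw shell excess means more leakage per millilitre of tissue. An adjusted excess supports your idea without confirming it. Should adjustment remove the excess, your idea remains possible, since a bed of fewer, wider vessels carries more plasma for its wall area and can mask higher permeability.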